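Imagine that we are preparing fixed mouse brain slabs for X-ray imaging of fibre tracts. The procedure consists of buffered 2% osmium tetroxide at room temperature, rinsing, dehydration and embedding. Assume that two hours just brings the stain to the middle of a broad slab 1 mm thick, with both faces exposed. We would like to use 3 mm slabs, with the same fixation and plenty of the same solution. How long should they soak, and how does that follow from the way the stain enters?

The time can be estimated from how far osmium has to diffuse.

1. Start with the depth. Stain enters a broad slab through both faces, so it has to travel half the thickness. Here x₁ is 0.5 mm and x₂ is 1.5 mm.

2. Consider the supply to the advancing front. In a simple model, the bath holds the surface concentration steady, and osmium crosses a stained layer of depth x to reach fresh tissue. The concentration gradient across that layer, and therefore the rate of supply, is proportional to 1/x.

3. Turn that supply into movement. If each new layer takes up a similar amount of osmium, the front advances at dx/dt = k/x, where k is a constant for the tissue and conditions. Integrating from the surface gives x² = 2kt.

4. Compare the two slabs. Their tissue, fixation, solution and temperature match, so k cancels. This leaves t₂ ≈ t₁(x₂/x₁)², a good rule of thumb for a first osmium bath.

5. Identify which bath is being scaled. The rule should not be transferred automatically to a separate potassium ferrocyanide bath in thick brain tissue. That reagent removes osmium from the surface inward and can disintegrate tissue after very long exposure, while a short treatment can leave gradients, so it gets its own timing. This procedure goes from osmium through rinsing and dehydration to resin, with no ferrocyanide at any stage. The only staining step being lengthened is the one that the rule describes.

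6. Insert the numbers. The depth ratio is 1.5/0.5 = 3, so t₂ ≈ 2 × 3² = 18 hours. Merely tripling the time to six hours would carry the front about 0.9 mm from each face and leave the middle unstained.

The usual scaling is the right approach here. Soak the 3 mm slabs for about 18 hours with both faces exposed, then rinse, dehydrate and embed them.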